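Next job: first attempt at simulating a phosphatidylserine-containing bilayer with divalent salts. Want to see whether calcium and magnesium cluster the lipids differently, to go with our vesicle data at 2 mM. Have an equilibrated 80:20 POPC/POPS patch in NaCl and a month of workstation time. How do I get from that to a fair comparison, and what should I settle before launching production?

Settle what 2 mM means in your box first. It is less than one ion per 10,000 waters, and PS will deplete it, so I'd compare at matched ion loadings and measure the remaining bulk concentration. Check whether your experimental value is free or total, too.

1. Choose a force field tested for cation binding to PS, such as ECC-lipids or prosECCo75 with matching ions. CHARMM36 with NBFIX is an alternative. Check magnesium's validation separately.
2. Aim for about 200 to 300 lipids, tiling if necessary, with at least 50 waters per lipid and your experimental NaCl concentration and temperature.
3. Build calcium, magnesium and NaCl-only systems, starting at one divalent ion per four PS. Make three replicas each with reshuffled lipids, and start ions hydrated in bulk.
4. Benchmark before committing. Nine 500 ns runs in three weeks need about 215 ns/day. Discard everything before bound counts plateau.
5. Fix the analysis beforehand: lateral PS–PS distributions, ion bridges and cluster sizes against random mixing, with errors across replicas.

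The main trap is magnesium's microsecond water exchange, which can make slow binding look weak. Use the spare week to start it in direct contact with PS. If the two starts disagree, report both as unconverged limits. Expect to resolve local clustering, since large domains take much longer.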